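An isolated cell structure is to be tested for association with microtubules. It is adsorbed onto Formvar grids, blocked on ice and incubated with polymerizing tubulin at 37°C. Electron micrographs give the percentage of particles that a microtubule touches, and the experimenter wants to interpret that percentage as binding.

Observed contacts combine real association with chance overlap, and overlap grows as the film retains microtubules. Formvar blocked only on ice can remain adhesive at 37°C, perhaps because new sites appear. Warm buffer would leave such sites uncovered. It follows that blocking should be repeated at the assay temperature: before tubulin, apply 10% goat serum with protease inhibitors (1:100) for 15 minutes at 37°C, then rinse. The bias has no established size, so compare particle-free grids with and without this step. Those receiving it should carry almost no microtubules.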